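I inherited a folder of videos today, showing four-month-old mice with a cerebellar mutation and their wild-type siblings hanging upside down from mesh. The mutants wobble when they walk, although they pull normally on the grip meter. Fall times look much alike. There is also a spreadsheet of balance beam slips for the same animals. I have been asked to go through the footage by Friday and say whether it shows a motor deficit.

My instinct is to mark dangling back legs as lost grip. But which mouse can afford to hang by its front paws? Probably the well-coordinated one. A strong, wobbly mouse is more likely to keep its feet hooked in and stop moving. My instinct could end up labelling the wild types as impaired, and the similar fall times would not warn me.

So I'll get the files renamed and count hindlimb releases with the forepaws holding as a tentative sign of ability. They won't enter an error total. Missed grasps and slips straight into falls get another column, and forelimb releases get a neutral one.

I also need the number and total length of pauses, with more meaning worse. These may last only two or three seconds, so I'll pilot a one-second minimum and then fix it. If hang times turn out to vary, I'll use rates.

This interpretation has little validation, and pausing could be tiredness. I'll run Spearman correlations against beam slips within each genotype. If frequent releasers slip more or fall early, I'll rethink.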